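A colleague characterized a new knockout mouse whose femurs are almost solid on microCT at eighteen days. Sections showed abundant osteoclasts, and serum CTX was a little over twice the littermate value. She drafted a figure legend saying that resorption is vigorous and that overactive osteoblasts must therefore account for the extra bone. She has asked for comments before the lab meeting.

That legend could blame osteoblasts for an osteoclast failure. CTX can double even when osteoclasts barely resorb, probably because there are so many. Dividing by TRAcP 5b is unsafe, since the same defect may reduce TRAP secretion.

With the marrow filled, she should grow spleen precursors from about six mice per genotype on bone slices with M-CSF and RANKL, then divide resorbed area by osteoclast count. If osteoclasts form but the confidence interval for the mutant/wild-type ratio lies below a margin preset from wild-type variability, resorption is defective, whatever the serum says.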